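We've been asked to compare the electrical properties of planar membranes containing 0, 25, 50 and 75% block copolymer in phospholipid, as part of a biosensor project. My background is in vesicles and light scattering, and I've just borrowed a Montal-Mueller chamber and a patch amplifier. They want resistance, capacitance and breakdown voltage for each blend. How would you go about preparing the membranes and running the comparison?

I'd fold at least six membranes per blend, interleaving compositions at fixed temperature. Agree first whether percentages mean mass or moles, and practice on pure DPhPC.

Mix in chloroform, dry, and redissolve at 10 mg/mL in pentane. Pretreat a clean 100 µm aperture with fresh 1% hexadecane in pentane for every composition. Avoid silicone oil, including residue in the borrowed chamber, since it can make DPhPC/PBD-PEO blends leak while pure DPhPC seals, mimicking a composition effect. Other polymers may differ. Spread 5 µL of membrane solution per side on buffered 1 M KCl, wait ten minutes, then raise both levels. Measure in this order:

- Get capacitance from a triangle wave, subtracting background and dividing by area. Expect roughly 0.6 µF/cm² for lipid and less with polymer.
- Get resistance from steady currents over ±100 mV, expecting over 10 GΩ. If blends leak, adjust the pretreatment before blaming composition.
- Ramp at 10 mV/s until rupture. Check your amplifier's range, since blends may exceed 500 mV.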